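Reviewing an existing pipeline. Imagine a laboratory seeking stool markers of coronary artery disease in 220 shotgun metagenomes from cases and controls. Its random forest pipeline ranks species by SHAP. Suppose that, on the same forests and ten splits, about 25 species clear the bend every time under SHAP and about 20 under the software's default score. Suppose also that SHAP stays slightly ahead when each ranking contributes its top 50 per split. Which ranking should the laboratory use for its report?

The laboratory should keep SHAP. The usual reason to begin with the default score, Gini importance, is that knee cutoffs combined with a unanimity rule leave smaller gut microbiome shortlists under SHAP, with no telltale fall in AUC. That outcome differs among laboratories, however, and should be checked in each dataset.

Here the check is already in hand. Both scores come from the same forests and splits, and SHAP yields at least as many unanimous species. The top-50 comparison shows that this is not just the result of a more generous knee. Switching would gain nothing.

The analysis therefore proceeds normally. In each of the ten 80/20 splits, mean absolute SHAP values are averaged over 20 forests, and species above the knee are retained. The forests are refitted on these for up to five rounds. The round with the best median AUC is chosen and compared with the unpruned model, as pruning can weaken classifiers built on taxa. The laboratory then reports the species that SHAP retained in all ten splits, in eight or more, and at least once.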